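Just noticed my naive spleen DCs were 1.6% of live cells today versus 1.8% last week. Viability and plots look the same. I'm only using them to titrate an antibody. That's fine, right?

Yes, that's fine. A shift from 1.8% to 1.6% is ordinary variation between mice and preps, and it won't affect your titration.

Keep the cell number and staining volume the same as in your real experiments, and collect around 100,000 to 200,000 live events per dilution so you have plenty of DCs. Then pick the lowest concentration at which the stain index plateaus.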